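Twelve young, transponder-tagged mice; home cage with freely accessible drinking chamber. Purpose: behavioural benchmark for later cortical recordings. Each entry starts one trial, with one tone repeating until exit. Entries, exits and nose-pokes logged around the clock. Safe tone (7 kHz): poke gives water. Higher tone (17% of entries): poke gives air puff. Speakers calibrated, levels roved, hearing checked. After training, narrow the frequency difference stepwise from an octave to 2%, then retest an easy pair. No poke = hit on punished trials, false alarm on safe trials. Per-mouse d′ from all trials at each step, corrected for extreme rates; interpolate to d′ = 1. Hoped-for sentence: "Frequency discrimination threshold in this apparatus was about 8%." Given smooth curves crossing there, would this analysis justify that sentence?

If the mice really reach their limit near 8%, we'd expect smooth curves crossing there and recovery on the easy pair. Could mice with finer discrimination give us the same picture? Roving takes care of loudness cues, hearing has been checked, and the retest should expose any lasting loss of the task. The puff arrives after the poke, so it can't cue the scored response. Growing caution would mainly shift the criterion, which d′ is meant to absorb.

But that assumes each trial is a decision about the tone. This chamber is part of their home, and a mouse may wander in with no intention of drinking. That visit becomes a hit or a false alarm, depending on which tone happens to play. Does that cancel out? Say a thirsty mouse has 69% hits and 31% false alarms, giving d′ of about 1. If half its entries were visits on which it would never poke, those rates would become roughly 85% and 66%, and d′ would fall to about 0.6 with identical hearing.

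So the crossing would move to a wider frequency difference. The curve could still be smooth, the easy pair could still pass, and correcting extreme rates wouldn't help. Saying "in this apparatus" covers some of this, but you'd be comparing cortical sensitivity with a number that may partly reflect visiting habits.

We don't know how common those visits are, though the logs can bound them through the no-poke rate on easy safe trials. Simply dropping short visits won't work, because leaving quickly may be a response to the tone.

So the curves alone wouldn't justify the sentence. I'd refit each mouse allowing for tone-independent non-poking, bounded by its initial and retest easy-pair rates. If the crossing stays near 8% across that range, keep the sentence. Otherwise, report 8% as an all-visits performance threshold that may understate their acuity.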